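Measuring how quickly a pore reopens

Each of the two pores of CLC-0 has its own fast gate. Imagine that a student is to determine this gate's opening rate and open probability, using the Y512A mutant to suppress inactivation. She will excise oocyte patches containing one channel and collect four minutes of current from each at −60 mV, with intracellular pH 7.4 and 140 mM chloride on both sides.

The customary approach is to cut out obvious silent stretches and treat the rest as fast gating, but this can underestimate both quantities. Y512A often closes both pores, and some of these closures, lasting under 200 ms, blend into the tail of the roughly 10 ms fast closures.

Instead, idealize a record filtered at 100 Hz into three levels and omit every zero-current event over 50 ms, from total time as well. The times left with zero, one and two pores open give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). The opening rate per pore is 1/(2τ), where τ is the fast zero-current time constant. Confirm that τ is near 10 ms, and report results for cutoffs from 40 to 100 ms, since 50 ms is simply a workable choice.

Why do the extra closures occur? The long ones meet the definition of slow gating. The brief ones probably share that origin, since acidic pH promotes inactivation and enlarges the tail, but an additional closed state in each pore could contribute. The advice is the same either way: choose C212S when possible, and apply the cutoff to whichever mutant you use.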